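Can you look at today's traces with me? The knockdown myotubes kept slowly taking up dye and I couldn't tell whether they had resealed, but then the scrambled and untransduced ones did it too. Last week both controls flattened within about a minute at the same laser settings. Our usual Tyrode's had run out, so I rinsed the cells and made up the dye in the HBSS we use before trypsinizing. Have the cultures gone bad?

Your cultures are probably fine, and the HBSS is the likely culprit. The kind used before trypsinizing normally has no calcium or magnesium, and resealing needs extracellular calcium. That would explain why both controls kept taking up dye at settings that worked last week.

I'd do the following, in this order:

1. Check the bottle for calcium and magnesium, and for added EDTA, which would make things worse.
2. Make fresh Tyrode's with 1.8 mM calcium. In a pinch, use HBSS containing calcium and magnesium, or supplement yours, if it has no EDTA, with 1.8 ml of 1 M calcium chloride and 1 ml of 1 M magnesium chloride per litre. Remake the dye in the same buffer and use it for the rinses too.
3. Wound five or so untransduced myotubes in that buffer and five in a sister dish in today's HBSS, keeping the laser settings unchanged. If the curves flatten within about a minute only with calcium, you have your answer. Use fresh dishes, since time without calcium can loosen attachment.
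4. If controls still fail with calcium, watch an unwounded cell. A rising signal there suggests unhealthy cells, light damage or background uptake, so check the dye concentration and try another culture. If only wounded cells keep rising, check laser output, focus and stage temperature.

If the HBSS was calcium-free, leave today's traces out of the knockdown comparison, because a repair defect can't be judged when the controls can't reseal either. Keep them as a nominally calcium-free reference, though, as they show what failed repair looks like on your setup. Any dishes that stayed in culture medium should be fine for the repeat.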